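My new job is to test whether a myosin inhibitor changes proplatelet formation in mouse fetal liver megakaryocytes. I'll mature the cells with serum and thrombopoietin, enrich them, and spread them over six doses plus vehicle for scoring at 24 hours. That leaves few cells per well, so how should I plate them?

I need plenty of forming cells in my vehicle wells, and staying in serum could cost me some. Dropping it after the gradient increases formation in certain fetal liver cultures, though other labs' results are inconsistent.

I'll therefore try both media on three separate preparations, with density and thrombopoietin held equal. After a day I'll count proplatelet-bearing and live megakaryocytes, so that dying round cells can't fool me. If survival is fine and both number and proportion climb, the whole dose series goes serum-free. Failing that, the serum stays.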